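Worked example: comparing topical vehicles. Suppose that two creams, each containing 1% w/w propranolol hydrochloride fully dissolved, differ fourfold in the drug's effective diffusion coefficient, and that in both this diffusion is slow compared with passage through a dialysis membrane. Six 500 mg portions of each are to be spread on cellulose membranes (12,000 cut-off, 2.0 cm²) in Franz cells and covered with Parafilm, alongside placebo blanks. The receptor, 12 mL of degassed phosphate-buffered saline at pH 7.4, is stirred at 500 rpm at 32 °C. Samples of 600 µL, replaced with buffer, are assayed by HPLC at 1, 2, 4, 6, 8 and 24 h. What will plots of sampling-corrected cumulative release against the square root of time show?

Both plots will be approximately straight over the earlier samples, and the cream with the fourfold higher diffusion coefficient will have about twice the slope.

For a fully dissolved drug whose release is controlled by diffusion through the vehicle, the amount released per unit area is Q = 2C₀√(Dt/π). The starting concentration C₀ is the same in both creams, so the ratio of slopes is √4 = 2. The membrane passes propranolol freely and adds at most a short lag.

Could drug building up in only 12 mL of buffer limit release and hide this difference? Each portion contains 5 mg, so even complete release would give only about 0.42 mg/mL. Propranolol is about 99% ionised at pH 7.4, and its solubility there is roughly several milligrams per millilitre or more. The stirred receptor therefore stays far from saturation, particularly over the early samples that set the slope.

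The square-root relationship holds until roughly half the dose has left the cream, which is about 1.25 mg/cm² here. Any late points beyond that will bend towards the ceiling of 2.5 mg/cm², with the faster cream bending first. Fitting the linear portion for each of the six cells per cream should give mean release rates in a ratio of about 2:1.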